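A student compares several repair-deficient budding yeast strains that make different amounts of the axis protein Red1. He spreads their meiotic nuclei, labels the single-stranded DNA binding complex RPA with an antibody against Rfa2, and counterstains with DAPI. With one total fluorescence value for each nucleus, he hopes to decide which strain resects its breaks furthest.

**1. Must the brightest strain have the most resected DNA?**

No. RPA also forms large clumps in regions with little DAPI staining, and does so more often when Red1 is scarce. Whole-nucleus values therefore mix chromosomal signal with a contribution that varies by genotype and survives background subtraction.

**2. Which control exposes this, and how should he rescore?**

He needs rad50S versions of each genotype. They make breaks that go unresected, yet still show clumps. Their images provide size and DAPI cutoffs to apply blind. Among Zip1-positive prophase nuclei, he should report how many have clumps, then measure foci and tracks on the remaining chromatin without discarding those nuclei. The corrected control should be close to baseline.

**3. What would establish longer tracts?**

He needs a physical measurement, since the image correction is unproven. On a hotspot Southern blot, extensive resection eliminates restriction sites and yields bands above the parental fragment. He should calculate their fraction of lane signal, subtract the fraction at time zero, and assess break numbers separately.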